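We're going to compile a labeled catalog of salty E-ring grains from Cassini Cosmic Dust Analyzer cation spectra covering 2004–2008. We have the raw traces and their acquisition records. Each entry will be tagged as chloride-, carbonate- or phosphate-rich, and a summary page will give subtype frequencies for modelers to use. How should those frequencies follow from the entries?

A recording begins either on the impact charge or when an ion species, usually Na⁺ for salty grains, reaches the multiplier. The catalog thus mixes N impact-triggered entries with M ion-triggered ones.

Let their phosphate-rich fractions be p and q. The phosphate-rich count is pN + qM. Writing f = N/(N + M), the catalog-wide frequency is

w = (pN + qM)/(N + M) = fp + (1−f)q.

For such a mixture, w equals p only when q does. In these spectra, however, recognized phosphate-rich grains are concentrated in the impact-triggered minority. The second term is small, so w is roughly fp, which is nearly three times smaller than p. A lone summary frequency would pass that dependence unseen into every model.

The algebra cannot say which frequency better describes the ring. Store the trigger mode with each entry, and publish both p ± √[p(1−p)/N] and w ± √[w(1−w)/(N + M)]. Ask modelers to run both values and keep the findings common to the two runs.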